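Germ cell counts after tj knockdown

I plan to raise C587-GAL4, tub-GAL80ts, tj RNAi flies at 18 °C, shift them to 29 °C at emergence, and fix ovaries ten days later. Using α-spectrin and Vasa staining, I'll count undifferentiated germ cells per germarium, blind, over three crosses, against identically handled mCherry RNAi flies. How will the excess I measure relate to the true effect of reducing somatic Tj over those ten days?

I'll start with a somatic cell in the developing ovary at 18 °C. C587 is already active there, so any escape from GAL80ts could reduce Tj while the niche is being built, leaving a defect that I'd wrongly assign to adulthood. But tubulin-driven GAL80ts usually represses well at this temperature, and GAL4 itself is weaker in the cold. A leak would have to deplete Tj enough to disrupt differentiation, which trace hairpin expression is unlikely to do. The mCherry flies wouldn't reveal it, but tj RNAi siblings fixed at emergence or held at 18 °C would.

Next I follow an escort cell into 29 °C. It warms within minutes, but repression must lift, hairpin must accumulate and existing Tj must decay, which I'd roughly put at one to three days. That still leaves about a week of knockdown, long enough for several stem cell divisions and for blocked daughters to accumulate. The lag would matter greatly in a two-day experiment, but only modestly here. A brief wait at room temperature before fixation won't reverse anything, because restoring Tj and forming cysts take far longer than a dissection.

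The germ cells also experience ten warm days, which affect division and ageing. The controls share that exposure, so the baseline heat effect largely subtracts out. Vasa-positive cells with round spectrosomes should remain distinguishable from cysts with branched fusomes at fixation.

I therefore expect the excess over mCherry RNAi to be a fair estimate of the effect of adult somatic Tj knockdown at 29 °C, with no substantial inflation from developmental leak. It represents the net accumulation by day ten from partial depletion with a short onset delay, so it may fall below what immediate, complete Tj loss would produce. I'd run the experiment as planned.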